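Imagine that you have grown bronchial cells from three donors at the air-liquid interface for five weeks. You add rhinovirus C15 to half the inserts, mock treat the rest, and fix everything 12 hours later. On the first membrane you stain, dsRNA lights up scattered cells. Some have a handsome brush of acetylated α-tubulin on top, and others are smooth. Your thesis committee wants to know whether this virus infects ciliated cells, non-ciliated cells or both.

You will be tempted to answer "both". But by 12 hours, a ciliated cell's tubulin can leave the apical surface and disperse, so a smooth cell may well be a ciliated one. A Western blot will not warn you, since total acetylated tubulin barely changes, and the receptor CDHR3 declines, so it cannot help. What persists is the transcription factor FOXJ1. Let FOXJ1 tell you what the cell is, and let cilia tell you what has happened to it.

First, co-stain for dsRNA with J2 at 1:1000 and FOXJ1 with 2A5 at 1:200. These are mouse IgG2a and IgG1, respectively, so use isotype-specific secondaries. Apply directly conjugated anti-acetylated tubulin last, and include a nuclear stain.

Second, set thresholds on each donor's mock, comparing FOXJ1 in tufted and untufted cells.

Third, take full-depth stacks at steps of 1 µm or less, and match each dsRNA signal to its nucleus in orthogonal views. It usually surrounds the nucleus, but sometimes forms a peripheral ring with the nucleus pushed upward.

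Fourth, and this matters most, call every FOXJ1-positive cell ciliated. Record its tubulin separately as apical, dispersed or absent. Cells with neither FOXJ1 nor a tuft are non-ciliated. Count unmistakably tufted FOXJ1-negative cells as ciliated but flag them, and list untraceable cells separately.

Fifth, divide ciliated infected cells by all scorable infected cells for each donor. Repeat using tufts alone to see how much you would have missed.

Finally, check this yourself, because other labs' results are mixed and the evidence covers one genotype and few donors. Immature cells also express FOXJ1, so look for an excess of untufted FOXJ1-positive cells among infected cells over neighbors and mocks. If many infected tufted cells lack FOXJ1, doubt its stability. Remember that shed cells escape both counts, and that lost staining does not prove cilia fell off.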